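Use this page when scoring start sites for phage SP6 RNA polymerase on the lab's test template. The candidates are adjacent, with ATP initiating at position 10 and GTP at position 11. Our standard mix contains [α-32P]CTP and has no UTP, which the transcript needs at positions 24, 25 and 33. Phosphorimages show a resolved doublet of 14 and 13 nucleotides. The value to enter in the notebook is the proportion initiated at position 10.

Adjacent starts followed by adjacent stops make the upper band ambiguous. Position 11 RNA that leaks one base beyond its first stop becomes a 14-mer too.

1. List every stop-minus-start length to expose overlaps, here 24 − 10 and 25 − 11.

2. Include a four-nucleotide lane, because unchanged short bands may be abortive.

3. Always run a matched [γ-32P]GTP reaction, since its upper/lower band ratio, r, measures downstream read-through directly. Omit phosphatase to preserve the label, and control for kinases with inactive enzyme.

4. Test [γ-32P]ATP separately. Signal supports upstream initiation without excluding a mixture, while absence may reflect tracer dilution.

5. Remove read-through from the CTP-labeled doublet. With S as lower-band signal per labeled phosphate, D = S(1 + r) and U = (upper-band signal − rSn)/m. Here n and m count labeled phosphates in leaked and upstream products.

6. Enter U/(U + D) if turnover is similar and later leakage negligible. Without end labeling, enter zero through the apparent proportion, because length establishes no more.

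7. Repeat with purer stocks or less time, which should tend to reduce leakage.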